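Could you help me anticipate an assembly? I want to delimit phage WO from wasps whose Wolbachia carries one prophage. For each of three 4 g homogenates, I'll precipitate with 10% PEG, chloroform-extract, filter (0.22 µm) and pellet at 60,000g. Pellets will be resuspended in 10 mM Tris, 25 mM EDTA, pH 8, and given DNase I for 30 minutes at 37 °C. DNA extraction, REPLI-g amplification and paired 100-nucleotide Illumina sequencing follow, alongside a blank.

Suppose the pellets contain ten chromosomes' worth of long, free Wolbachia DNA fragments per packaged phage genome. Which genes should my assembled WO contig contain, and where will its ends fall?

The step that decides your assembly is the DNase digestion. DNase I needs magnesium and calcium, and you are adding it in 25 mM EDTA with neither supplied. Even a standard reaction buffer, with a few millimolar magnesium, would be overwhelmed. Essentially all the free Wolbachia DNA in your pellets should therefore survive into the extraction.

At your stated ratio, that is a lot. Taking roughly 1.3 Mb for the chromosome and 50 to 65 kb for WO, packaged DNA would be only about 0.5% of their combined mass. Each chromosome also carries the prophage, so WO would have about 11 units of coverage against 10 for its flanks. REPLI-g amplifies long fragments well, and its unevenness will easily hide that 10% step. Your blank could be clean, and all three preparations could agree, because the contaminant comes from the sample each time.

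The assembler will also see about ten copies of each prophage-to-chromosome junction for every phage genome. If packaged molecules carry a joined attachment site, that minority path will probably be discarded or cause a break. Its reads could still suggest candidate boundaries, although amplification chimeras would complicate them.

So expect a largely Wolbachia assembly, with WO's head, tail, recombinase and accessory genes running on into neighbouring bacterial genes. Contig ends will fall at insertion sequences, other repeats too long for your read pairs, or coverage gaps, possibly splitting WO itself. They will not reliably mark the packaged genome, and a gene's presence on the contig will not show that it is packaged.

Resuspend instead in EDTA-free buffer with about 10 mM magnesium and 1 mM calcium, digest, and only then add EDTA and inactivate the enzyme before opening the capsids. Before amplifying, confirm by qPCR that a chromosomal marker such as ftsZ has fallen at least a thousandfold while a WO marker persists. Then delimit WO by the coverage drop and junction reads.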